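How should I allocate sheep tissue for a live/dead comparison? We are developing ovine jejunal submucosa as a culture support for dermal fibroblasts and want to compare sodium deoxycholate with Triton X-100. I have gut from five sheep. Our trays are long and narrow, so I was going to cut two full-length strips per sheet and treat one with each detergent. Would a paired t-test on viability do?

Look at the sheets before cutting. In pig jejunum, the submucosa has smooth and wrinkled zones that a lengthwise cut can separate. Endothelial survival at one week can differ between them by more than it differs between detergents, although residual DNA, collagen and histology look alike. A paired test would credit that whole gap to the detergent.

The evidence in pigs is slim, and it does not establish the same effect for sheep or fibroblasts. You can check while running your comparison.

Remove the serosa and photograph the full width. If you see distinct zones, separate them and randomly assign pieces of each to both detergents. If the sheet looks uniform, still put pieces from both sides into both treatments and record their origin.

Follow the cells for at least seven days. Within each zone or side, calculate deoxycholate minus Triton for every sheep, then report the mean and confidence interval with five replicates. Compare zones under the same detergent to see whether location matters in your material. Combine them only if the detergent differences agree.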